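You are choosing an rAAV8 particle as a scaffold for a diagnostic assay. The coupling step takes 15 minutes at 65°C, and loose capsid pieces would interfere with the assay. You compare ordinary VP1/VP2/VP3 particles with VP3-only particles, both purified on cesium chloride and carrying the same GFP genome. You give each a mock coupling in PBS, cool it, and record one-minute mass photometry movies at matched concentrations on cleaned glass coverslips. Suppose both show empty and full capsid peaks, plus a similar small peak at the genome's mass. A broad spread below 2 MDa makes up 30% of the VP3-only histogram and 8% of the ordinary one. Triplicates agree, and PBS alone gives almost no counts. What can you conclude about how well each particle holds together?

The VP3-only sample has 30% of its counts below 2 MDa against 8% for ordinary particles, which reads at first as greater breakage at 65°C. Clean blanks exclude dirty buffer or glass, triplicates make chance unlikely, and matched concentrations argue against unequal crowding.

Yet the genome-sized peak is similarly small in both, and full capsids survive in both. Much more rupture should release more DNA. That is only a hint, because DNA lands poorly on bare glass and empty capsids could supply the fragments, but nothing here independently supports extra breakage.

If the VP3-only particles were actually just as sound, what would produce the spread? Mass photometry assigns mass from the contrast step made when a particle lands and stays put. An intact capsid that touches briefly, slides or detaches can give a weakened step and be recorded as something lighter, sometimes repeatedly. This would give a reproducible smear that is absent from PBS alone.

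That is plausible for this particular comparison. VP1 and VP2 carry extensions that heating can expose, and these could anchor ordinary capsids to glass. VP3-only particles lack them, so the very feature being compared could change how well the instrument measures each sample. Real fragments of assorted sizes would also make a smear, so the histogram cannot separate these explanations.

Debris carried through purification seems less likely after density banding, although damage during storage remains possible without an unheated baseline. Even for real debris, 30% of events would not mean 30% of capsids had failed, since one capsid can yield many pieces.

I conclude that both preparations retain assembled capsids, but that their stability cannot yet be ranked, and I would not reject VP3-only particles. I would repeat the measurement on polylysine-coated coverslips, confirming in the movies that particles stay where they land and including unheated aliquots. Only an excess that persists with firm binding and rises with heating should count as coupling damage. I am confident the ranking is unproven, and lean only moderately toward poor adhesion as the cause.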